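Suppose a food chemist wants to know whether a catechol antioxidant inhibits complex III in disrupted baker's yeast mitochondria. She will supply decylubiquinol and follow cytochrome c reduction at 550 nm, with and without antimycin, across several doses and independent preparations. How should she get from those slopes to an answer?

The spectrophotometer counts reduced cytochrome c regardless of its source. Let E be the enzyme's rate, N the side-reaction rate while the enzyme runs, and N′ the side-reaction rate when antimycin fully blocks it.

The total is T = E + N, and the insensitive rate is B = N′. Their difference is therefore S = E − (N′ − N).

Subtraction recovers E only when N′ equals N. A side reaction that accelerates under blockade lowers S without touching the enzyme, even with dose-matched blanks. Yet a steady T cannot clear the compound, because E might fall while N rises.

In disrupted mouse brain mitochondria, 50 μM resveratrol lowers S, apparently by raising B alone. That is not established for yeast or this catechol, but looking costs little.

She should take changes from each preparation's vehicle, with confidence intervals, and use ΔS = ΔT − ΔB to apportion any loss. She should plot all three rates against dose in identical absolute units. If T falls with B unchanged, she can report support for inhibition. If B rises as S shrinks, she should report both movements and obtain independent evidence before deciding.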